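Matching ancient plaque DNA to reference genomes is meant to trace a bacterium's history. However, DNA from a sister species absent from the database also matches. Because old samples contain proportionally more of the sister, differences between the two species look like evolution within one.

On blood-separating strips, the plasma looks uniform but, for unknown reasons, yields most protein beside the red cells. A piece cut there suggests richer blood. Both methods mistake a change in what was collected for a change in its source.

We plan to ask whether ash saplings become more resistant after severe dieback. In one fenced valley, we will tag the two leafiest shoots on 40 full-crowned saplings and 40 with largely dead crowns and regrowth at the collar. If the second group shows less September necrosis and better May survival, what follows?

| Role | Plaque | Strip | Ash |
|---|---|---|---|
| Distinct subset | Sister species | First band | Collar sprouts |
| Favoured by | Sample age | Cutting close | Crown loss |
| Tempting inference | Evolution | More protein | Acquired resistance |

Acquired resistance would not follow. Limited field evidence indicates that very vigorous shoots with over 20 leaves, usually collar sprouts, can escape much of the necrosis and death seen in ordinary shoots. The cause is unknown, and their hosts may remain highly susceptible.

Tag two branch terminals per tree in both groups instead. Record origin and leaf count, compare ordinary shoots with ordinary shoots, and report the vigorous class on its own.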